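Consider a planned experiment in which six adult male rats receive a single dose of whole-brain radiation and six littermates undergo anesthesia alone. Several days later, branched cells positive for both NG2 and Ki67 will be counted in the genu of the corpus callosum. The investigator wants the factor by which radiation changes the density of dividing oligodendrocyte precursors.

Dividing microglia can be NG2-labeled and mostly retain branches, so the measured density T sums presumptive precursors, P, and labeled microglia, M. Co-staining for Iba1 gives c = M/T, hence P = T(1 − c). Dividing treated by sham yields:

Precursor fold change = (T_treated/T_sham) × (1 − c_treated)/(1 − c_sham).

Equal shares cancel, although both densities remain overcounted. A larger share after irradiation, which microglial proliferation could produce, inflates the pooled ratio. Therefore measure c in both groups and, if either value is appreciable, begin by excluding Iba1+ cells.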